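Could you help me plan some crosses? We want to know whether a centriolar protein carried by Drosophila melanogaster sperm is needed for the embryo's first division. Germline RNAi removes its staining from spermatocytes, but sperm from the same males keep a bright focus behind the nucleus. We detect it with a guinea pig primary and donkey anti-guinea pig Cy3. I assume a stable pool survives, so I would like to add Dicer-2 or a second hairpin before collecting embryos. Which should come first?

Before crossing anything, put the donkey conjugate on mature sperm with no primary, keeping your usual incubation and exposure. Most goat and donkey IgG secondaries produce a focus there on their own while sparing younger centrioles. A fully effective knockdown could therefore look exactly like yours, and stronger RNAi would never erase the spot.

Next, rebuild the detection around a chicken IgY or alpaca VHH secondary that recognizes guinea pig antibody. Moving to goat would probably reproduce the problem. Experience with these alternatives is limited, so find a dilution at which the new reagent alone leaves mature nuclear bases dark.

Then stain control and RNAi sperm together, adding a slide with concentration-matched nonimmune guinea pig IgG, because the primary could stick too.

If only control sperm show the focus, your present line is a reasonable choice for the embryo work. If neither genotype does, establish that sperm carry the protein at all, ideally with a fluorescent fusion. Strengthen the knockdown only if RNAi sperm retain signal above the nonimmune slide and independent evidence supports its specificity.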